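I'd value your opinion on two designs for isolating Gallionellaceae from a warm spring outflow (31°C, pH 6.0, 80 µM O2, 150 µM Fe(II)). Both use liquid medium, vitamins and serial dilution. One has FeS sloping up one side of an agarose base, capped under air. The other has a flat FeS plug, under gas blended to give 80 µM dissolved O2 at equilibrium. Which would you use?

Your gas blend fixes a concentration at one boundary of a gradient. That reproduces a habitat only if the organisms remain at that boundary, and organisms that deposit solids around themselves generally drift downward with them.

The blend would give you spring oxygen at the meniscus. The cells, tangled in iron oxides, would probably be lying on the FeS with almost none. You could lose them during dilution while believing that you had offered field conditions. This explanation rests on profiles of uninoculated tubes, although the weaker enrichment over flat plugs holds whatever its cause.

Use the sloping design, and make sure that some base stays bare, because this shelf is where you want to recreate the spring. For a 10 mL tube, use 1–2 mL of 0.5% agarose, then 0.5–0.8 mL of FeS agarose set at 45°, then 4 mL of liquid with the outflow's major ions. Air may sound excessive, but oxygen declines with depth to about 70–80 µM at the shelf, so a leaner gas would probably leave too little.

Your Fe(II) target is at the upper end of what these tubes deliver. Check both solutes at the shelf in blanks over two weeks, and try a larger plug if iron falls short. Then take the best enrichment through three or four dilution series to 10^-7.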